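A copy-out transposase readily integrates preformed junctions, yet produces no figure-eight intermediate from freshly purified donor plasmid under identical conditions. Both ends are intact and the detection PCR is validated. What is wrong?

Probably nothing is wrong with the enzyme. Fresh plasmid is mostly negatively supercoiled, so I'd first linearise the donor in the backbone before adding protein. The two steps can prefer opposite topologies: a copy-out transposase can integrate best into supercoiled target, yet join its ends detectably only on linear donor. A preformed junction supplies both ends together, whereas figure-eight formation requires capturing two distant ends, nicking one and joining it beside the other. Why supercoiling would hinder this is unclear, and it helps some other transposases, so check yours directly.

The quickest test is to compare the linearised donor with the untouched plasmid, the same prep relaxed by topoisomerase I or nicking, and a PCR amplicon of the element with about 200 bp of native flank on each side. Clean them identically and use about 10 nM of each, sampling at one hour and overnight. Cut the circular samples after stopping the reaction so that all amplify alike. Include no-protein and catalytic-mutant controls, and sequence any product, since template switching can mimic a junction. If cutting or relaxing restores joining, topology is the answer and you have your substrate. Linear donors make the same single-strand bridge, so your PCR still applies.

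If only the amplicon works, suspect methylation or competition from backbone DNA. Look for Dam and Dcm sites near the ends, and try plasmid from a strain lacking both methylases. Adding the plasmid to a working integration reaction will also reveal competition or an inhibitor in the prep.

If none works, the conditions may suit only integration, which is usually much more efficient. Using linear donor, titrate protein from 50 nM to 2 µM, since excess can occupy the ends separately and prevent pairing. Then try 50 to 150 mM salt and 1 to 5 mM manganese. Restore the native flanks if you replaced them, and consider removing any tag near the DNA-binding domain.

As a fallback, express the transposase alongside this donor in E. coli. Junctions there point to a missing host contribution, making HU, IHF or cell extract worth adding. No junctions there would send me back to the donor design.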